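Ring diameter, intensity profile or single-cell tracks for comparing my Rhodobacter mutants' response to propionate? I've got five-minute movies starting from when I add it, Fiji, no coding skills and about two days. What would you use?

I'd use the intensity profile. It needs no coding, fits into two days, and captures both the strength and timing of accumulation. I'm assuming propionate spreads from a local source in your movies.

1. Open each movie, set the scale and frame interval, and confirm that exposure was fixed.
2. Convert to 32-bit and subtract the earliest undisturbed frame with Image Calculator to remove uneven background.
3. Draw a line outward from the source, about 50 pixels wide, and save it in the ROI Manager. Keep its size and distance from the source constant.
4. Use Plot Profile every 30 seconds and paste the values into a spreadsheet.
5. Calculate the band's intensity change minus the change far from the source, flipping the sign if cells appear dark. Plot this over time, and compare strains at one time chosen from the wild-type curve before it plateaus.

Try one wild-type and one buffer movie first. Compare similar cell densities, and count independent cultures as replicates, ideally three per strain.

If you added unneutralised propionic acid, mix the same proportion into spare medium and check the pH. Acidifying the whole chamber may stop a mutant forming a band even though it senses the gradient, so check its first 30 seconds near the source before calling it unresponsive.

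Ring diameter is a quick fallback if exposure varied, but it also reflects diffusion and consumption. Tracks are better if you mixed propionate in uniformly, since there is then no spatial gradient to profile. In that case, use TrackMate on short clips to compare speed and stopping, provided cells are resolved at roughly 20 frames per second or more.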